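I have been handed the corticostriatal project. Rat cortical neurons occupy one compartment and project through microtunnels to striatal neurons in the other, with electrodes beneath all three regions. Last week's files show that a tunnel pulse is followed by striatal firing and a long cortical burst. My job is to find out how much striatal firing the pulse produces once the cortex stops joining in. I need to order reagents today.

My reflex is to order tetrodotoxin for the cortical side, but my stimulus depends on sodium channels just inside the tunnels. A little seepage could disable those axons, and I would wrongly conclude that the striatum needs cortical bursts to respond. A calculated counterflow cannot guarantee protection in tunnels packed with axons, and normal spontaneous striatal firing would prove nothing about them.

What I need to stop is cortical cells exciting one another. That runs on glutamate, so I will put CPP plus CNQX, 50 µM each, in the cortical compartment. Neither stops conduction.

The striatal synapses need their glutamate receptors, so their medium will stand about 2 mm higher. I will stimulate before dosing and again after 20 minutes of settling, counting spikes 10–300 ms after each pulse, with a sham exchange for comparison. I want cortical bursts gone and striatal responses still present, although isolated cortical spikes may remain. Since the supporting evidence is limited and hippocampal, I will pilot this first and check for leakage if the striatal response fades.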